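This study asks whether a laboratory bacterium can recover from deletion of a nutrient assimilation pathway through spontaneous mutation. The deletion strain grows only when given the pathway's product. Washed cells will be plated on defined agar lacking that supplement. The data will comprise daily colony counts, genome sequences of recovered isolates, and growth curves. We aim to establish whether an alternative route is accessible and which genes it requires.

**Primary factor.** Substrate concentration will be varied in the first experiment, from the standard recipe to the highest level the wild type tolerates. A newly recruited enzyme is often inefficient and may require several times the usual supply. Selection on standard agar alone could therefore miss a readily accessible route. Any second source of the substrate will be tested separately and combined with the raised level.

**Collection.** Each plate will receive about 10⁷ washed cells and be incubated for at least eight days at the organism's growth temperature. Counts will be reported by concentration and day. Both early and late colonies will be kept and sequenced, with coverage examined for gene amplifications.

**Empty plates.** Any remaining room to increase substrate will be used before larger populations or serial evolution are considered. We will not explain an absence by multiplying mutation frequencies, since that calculation ignores whether the medium supports intermediate mutants. Negative conclusions will name the concentrations tested.

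**Reconstruction.** Candidate mutations will be introduced into the parent alone and together. Growth rate will be plotted against substrate concentration for each strain and the wild type, without assuming that the highest level is best. Growth of a complete reconstruction on standard medium will not count as evidence that this medium was adequate for selection.

**Route assignment.** The successful selection will be repeated in a parent that also lacks the proposed bypass. Disappearance of suppressors will indicate dependence on that route under these conditions.

**Limits.** Support for this design comes from one bypass in one species, so the useful range must be found here. Additional substrate is unlikely to help if it is toxic, another step is limiting, or no enzyme can perform the reaction. An osmotically matched control will test for solute effects. Colony counts alone cannot distinguish improved mutant growth from slight parental growth that generates more mutants.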